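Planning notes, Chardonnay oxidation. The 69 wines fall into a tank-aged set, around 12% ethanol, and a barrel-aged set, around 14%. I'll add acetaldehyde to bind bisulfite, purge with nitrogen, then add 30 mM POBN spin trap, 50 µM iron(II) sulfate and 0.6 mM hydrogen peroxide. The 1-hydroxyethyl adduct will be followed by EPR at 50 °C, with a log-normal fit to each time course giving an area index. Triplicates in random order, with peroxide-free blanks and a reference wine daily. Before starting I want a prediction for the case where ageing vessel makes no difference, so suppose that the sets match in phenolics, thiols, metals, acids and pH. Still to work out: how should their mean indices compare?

My first concern is that the radical I detect comes from ethanol, and the barrel set has about 17% more of it. Would the signal scale accordingly? That would require ethanol to be limiting, but I have about 2.1 versus 2.4 M against only 0.6 mM peroxide. Iron and peroxide set the oxidant supply, while ethanol determines only what share becomes 1-hydroxyethyl radical.

Hydroxyl radicals react rapidly with most organics, so I can estimate that share largely from concentrations. Glycerol, acids and POBN are far less abundant, leaving ethanol roughly 90% at the lower strength. Raising it by a sixth takes that to about 91%, a gain of only 1–2%. The subsequent competition for the radical involves POBN, phenolics and thiols, which are matched.

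I also wonder about the solvent itself, since a daily reference wine cannot cancel a systematic difference between sets. Ethanol content can alter microwave loss and adduct stability, but two percentage points in a mostly aqueous sample should shift the response by a few percent at most, roughly speaking.

I therefore expect essentially equal mean indices, perhaps marginally higher in the barrel set. The alcohol gap would not produce anything like a 17% difference.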